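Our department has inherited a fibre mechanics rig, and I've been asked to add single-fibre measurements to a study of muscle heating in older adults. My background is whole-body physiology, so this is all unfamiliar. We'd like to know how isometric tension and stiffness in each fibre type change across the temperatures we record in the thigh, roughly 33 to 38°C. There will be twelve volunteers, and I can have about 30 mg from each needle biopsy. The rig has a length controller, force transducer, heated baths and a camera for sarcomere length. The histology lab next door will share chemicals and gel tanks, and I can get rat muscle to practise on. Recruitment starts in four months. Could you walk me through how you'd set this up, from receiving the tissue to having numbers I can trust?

I'd use chemically skinned fibres. Both MHC I and IIA tolerate about three minutes of activation at 37°C if you limit mechanical damage with fixed ends, a cool first activation and tiny length changes.

- Divide fresh biopsies into bundles in cold relaxing solution. Skin in relaxing solution with 50% glycerol for 24 hours at 4°C, then store at −20°C for up to four weeks.
- Take about 20 fibres per person, allowing roughly 10% exclusions. Fix the ends with dye-marked glutaraldehyde and clip onto them. Set sarcomeres to 2.65 µm, and measure width and depth.
- Activate once at 15°C (pCa 4.5, with ATP, creatine phosphate, creatine kinase and dithiothreitol), relax and reset sarcomeres.
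- Warm while relaxed, then preactivate and activate at 33, 35.5 and 38°C in random order, with pH 7.1 set at each temperature.
- Measure stiffness with 0.05% length oscillations at 3 to 200 Hz, rejecting fibres that lose over 10% force.
- Type fibres by SDS-PAGE and analyse them nested within participants.

Practise on rat until repeats agree within 5%, since temperature effects will be small. Survival through repeated activations up to 38°C is less certain, so pilot on human fibres. If losses are high, check fixation and handling before resorting to activating near 1°C and warming for only seconds.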